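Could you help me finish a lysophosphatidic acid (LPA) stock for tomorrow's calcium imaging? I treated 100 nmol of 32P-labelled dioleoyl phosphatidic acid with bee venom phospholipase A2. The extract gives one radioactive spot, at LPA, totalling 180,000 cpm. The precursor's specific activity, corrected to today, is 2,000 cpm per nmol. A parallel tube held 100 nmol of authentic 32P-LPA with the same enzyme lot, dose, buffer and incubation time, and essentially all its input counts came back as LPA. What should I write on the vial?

You can use the ordinary calculation. A lone radioactive spot is misleading when the enzyme carries phosphatase activity, which turns LPA into unlabelled monoglyceride and water-soluble phosphate. Your parallel tube shows that LPA survives this enzyme lot under these conditions, so that reaction is negligible here.

Divide 180,000 cpm by 2,000 cpm per nmol to get 90 nmol, and write "90 nmol LPA plus oleic acid" with today's date. Dissolving it in 0.9 mL gives a 100 µM stock. Go ahead with the imaging, using your usual vehicle and oleic acid controls.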